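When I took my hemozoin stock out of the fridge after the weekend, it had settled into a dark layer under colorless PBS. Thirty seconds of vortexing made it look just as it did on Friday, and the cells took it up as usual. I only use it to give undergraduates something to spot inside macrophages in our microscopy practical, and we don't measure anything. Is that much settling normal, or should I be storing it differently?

Yes, that much settling is completely normal, and you can keep storing it as you are. Hemozoin crystals are dense and insoluble in PBS, so they sink over a weekend. The colorless liquid is a good sign that the pigment is staying in the crystals, and easy resuspension with normal uptake is all you need for your practical.

Keep it tightly capped in the fridge, away from light, and handle it aseptically. Vortex just before use and flick the tube between additions, so that the last group's cells get as much as the first group's. If you ever see clumps that vortexing won't break up, a few minutes in a sonicating water bath usually disperses them.

If your microscopes can take two pieces of polarizing film, put one below the slide and one above it, and cross them. The crystals shine against a dark background, which makes them easy for students to find.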